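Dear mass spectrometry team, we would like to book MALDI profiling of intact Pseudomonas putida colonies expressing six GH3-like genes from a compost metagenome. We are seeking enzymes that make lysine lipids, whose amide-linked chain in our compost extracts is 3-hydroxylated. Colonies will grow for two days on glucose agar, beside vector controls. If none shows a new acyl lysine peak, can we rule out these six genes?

Thank you for the details. A colony spectrum records what accumulated in the host, which depends on the raw materials there as well as on the enzyme. Wherever those materials are left to chance, absence of product is weak evidence for absence of activity.

Your candidates would depend on P. putida for free fatty acid. In E. coli, an active GH3-like ornithine-acylating enzyme can go entirely undetected, and a lack of that substrate is the likely but unconfirmed explanation. We cannot say whether your host and enzymes behave alike, but empty spectra could lead you to discard the very gene you want.

We suggest settling this with crude lysates before profiling colonies. As a starting point, combine 100 µL extract with 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂, 1 mM lysine and Triton-dispersed fatty acid in 200 µL. Incubate for an hour at 30°C, and send us pooled organic extracts from several reactions for LC-MS. A real hit should be missing from the vector control and fall sharply without ATP, magnesium or fatty acid. Please prepare one set with palmitate and another with your hydroxy acid, because copying the natural lipid's chain can give a much weaker signal.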